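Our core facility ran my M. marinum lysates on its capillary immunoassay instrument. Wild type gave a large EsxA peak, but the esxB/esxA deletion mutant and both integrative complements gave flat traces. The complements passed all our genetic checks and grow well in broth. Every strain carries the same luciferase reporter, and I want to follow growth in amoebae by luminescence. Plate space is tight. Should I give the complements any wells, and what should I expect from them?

Flat traces arise whenever the protein falls below the assay's detection limit. An integrated operon may be weakly expressed in broth, and the antibody may miss small amounts while readily detecting wild type. Since very little EsxA appears sufficient inside amoebae, include both complements and tentatively expect roughly wild-type growth.

Run them with wild type and the mutant at matched starting loads, reading luminescence for about three days at 25°C. Choose the comparison time first, and convert readings to fold change from the start. For each of at least three independent experiments, compute (complement − mutant)/(wild type − mutant). Report both clones with the spread between experiments. A clone that consistently beats the mutant and scores close to one is a valid growth control.

Ask the facility to dilute wild-type lysate until the peak disappears, then report EsxA as below that limit.

This expectation rests on little direct evidence, and nobody knows the minimum amount required, so your plates are the real test. Even full rescue would not prove normal secretion.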